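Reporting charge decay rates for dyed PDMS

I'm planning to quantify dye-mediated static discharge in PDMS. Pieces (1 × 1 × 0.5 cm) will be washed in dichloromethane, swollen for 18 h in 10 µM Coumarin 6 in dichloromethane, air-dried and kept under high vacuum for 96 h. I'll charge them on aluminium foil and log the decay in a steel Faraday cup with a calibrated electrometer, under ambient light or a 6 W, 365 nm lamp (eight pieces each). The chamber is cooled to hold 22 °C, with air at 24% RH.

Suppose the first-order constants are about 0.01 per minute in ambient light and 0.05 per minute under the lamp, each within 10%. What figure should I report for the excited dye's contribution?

A Faraday cup responds to the net charge it encloses, so any lamp-driven route for removing charge could resemble dye activity. The question is whether undyed PDMS would also discharge faster under the lamp.

A 365 nm photon carries 3.4 eV, far below the roughly 12 eV needed to ionise oxygen and below steel's work function of roughly 4.5 eV. It generates no ozone, and washed PDMS barely absorbs it. Some release of trapped charge is conceivable, but it would have to quintuple the decay rate to explain the result. Slight warming in a cooled chamber at fixed humidity is similarly unlikely to do that. Without dye, the rate should therefore stay near its ambient value, which an undyed, solvent-treated piece would readily confirm.

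The ambient baseline could also contain some dye activity, since Coumarin 6 absorbs blue light. However, even if the dye caused all the ambient decay, its total contribution under the lamp would only rise from 0.04 to 0.05 per minute, and ordinary leakage probably accounts for much of that baseline.

Parallel first-order rates add, so the figure to report is 0.05 − 0.01, or about 0.04 per minute, with an uncertainty of roughly 0.005 per minute for independent 10% errors. It should be described as the additional decay constant from exciting the dye with this lamp, relative to ambient light, at 22 °C and 24% RH. Overall decay is fivefold faster, shortening the half-life from about 69 to 14 minutes.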